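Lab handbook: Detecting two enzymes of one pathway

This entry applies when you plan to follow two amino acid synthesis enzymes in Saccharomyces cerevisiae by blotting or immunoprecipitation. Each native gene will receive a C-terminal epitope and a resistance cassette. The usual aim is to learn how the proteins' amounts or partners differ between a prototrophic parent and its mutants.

Keep the tags in separate strains where possible, and test the growth of any strain that must carry both.

1. Obtain two independent, verified double-tagged isolates. Healthy single-tagged parents cannot vouch for them: there is a prototrophic background in which tagging Arg2 or Arg5,6 leaves plate growth normal, while tagging both makes cells require arginine.
2. Gather untagged and both single-tagged controls for every genotype, because a pass does not transfer. Deleting SAM5 lets that double-tagged strain grow without arginine, but makes the Arg7 and Arg5,6 combination fail. Other pathways may or may not behave similarly.
3. Wash the cells to remove carried-over nutrients, and adjust to OD600 0.5 so that spots are comparable.
4. Spot 3 μL of tenfold dilutions on minimal plates with and without the pathway's product (1 mM for arginine). Rich medium would hide a requirement.
5. Measure flux if your conclusions rest on it, since normal spots do not establish normal synthesis.
6. Release the strain if both isolates match the controls. If either lags on the unsupplemented plate, return to single-tagged strains.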